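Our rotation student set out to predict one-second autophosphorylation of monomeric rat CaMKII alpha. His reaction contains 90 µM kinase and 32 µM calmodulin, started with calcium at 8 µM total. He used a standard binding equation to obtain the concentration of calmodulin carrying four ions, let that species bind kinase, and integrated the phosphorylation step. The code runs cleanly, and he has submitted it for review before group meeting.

The equilibrium loading step needs replacing, because it can exaggerate output by around two orders of magnitude here. Little calmodulin is likely to have both lobes filled within a second on so little calcium. Merely letting partly loaded forms bind will not rescue the code, since their omission causes a severalfold error in the opposite direction.

He should conserve the 8 µM calcium and integrate mass-action equations for all nine combinations of zero to two ions per lobe, on and off the kinase. Around each cycle, calcium and kinase must enhance each other's affinity equally, with dissociation data setting the rates. Paired, calmodulin-bound subunits should phosphorylate at roughly 1 per second when fully loaded and 0.05 to 0.1 per second with one lobe filled.

For the meeting, he should plot free calcium and each state, showing that four-ion species total at most 2 µM. He should also sample uncertain parameters and rank their partial rank correlations with output. The hundredfold gap has not been verified experimentally, so he should run both models and compare them with quenched samples.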